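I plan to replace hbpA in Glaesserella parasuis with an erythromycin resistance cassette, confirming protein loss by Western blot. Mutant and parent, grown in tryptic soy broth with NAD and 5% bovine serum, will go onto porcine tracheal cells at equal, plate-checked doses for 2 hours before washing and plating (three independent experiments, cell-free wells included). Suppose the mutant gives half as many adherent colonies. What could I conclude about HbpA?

Colony counts after two hours reflect attachment together with any growth or death during incubation. Because HbpA is associated with nutrient uptake, including haem and glutathione, unequal growth deserves consideration. To explain a twofold gap, however, the parent would need one whole extra doubling. With a doubling time of roughly an hour in rich broth, the mutant would have to grow at half the parental rate. Growth in tissue culture medium is probably slower, making the required difference more extreme. Alternatively, half the mutant cells would have to die. Neither is likely over so short an exposure for bacteria coming from supplemented broth, and plating the unwashed contents of the cell-free wells would reveal a difference that large.

Saturation of binding sites is less troubling. A typical dose of roughly 10 to 100 bacteria per cell, only a small fraction of which attach, leaves most of a surface of several hundred square micrometres unoccupied. If specific receptors did fill up, that would tend to shrink the difference between strains. Plate-checked inocula account for unequal starting doses, and the washed cell-free wells account for sticking to plastic.

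The remaining uncertainty is genetic. The Western blot confirms loss of HbpA but cannot exclude an effect of the cassette on neighbouring genes. Such an effect would have to alter a gene that itself affects adhesion, which is possible but less likely than an effect of the intended deletion. Restoring hbpA would settle it.

The straightforward reading is reasonable: the mutant adheres about half as well, supporting a contribution of HbpA to adherence to porcine tracheal cells under these conditions. Complementation would make that attribution firm. The result does not establish that HbpA itself binds the cells, since an indirect effect on the bacterial surface would give the same counts.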